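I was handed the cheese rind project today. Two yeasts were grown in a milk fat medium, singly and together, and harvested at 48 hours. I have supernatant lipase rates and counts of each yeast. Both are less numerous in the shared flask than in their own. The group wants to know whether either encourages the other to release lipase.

Both populations shrank, and that need not mean less enzyme. If accumulated lipase levels off with density, half as many cells could leave almost the same activity. Scaling by monoculture output per cell would then have me announcing a twofold stimulation that never happened.

So I need a curve for each yeast. I'll grow each alone to several final densities bracketing both of its counts, always with the same fat and a 48-hour harvest. I'll compare a proportional fit with V = un/(K + n), for density n, plateau u and half-saturation density K. The support for saturation comes from a few soil starch degraders, so my yeasts may differ. I'll also blend their supernatants to check that rates add after dilution, since synergy or enzyme destruction would rule this out.

Adding the curves at the shared-flask counts gives my expectation. Adding them at the solo counts should recover the plain monoculture sum, my benchmark. Expectation minus benchmark reflects population change, while observation minus expectation is the apparent change in secretion. I'll send both, with fitting and counting errors.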